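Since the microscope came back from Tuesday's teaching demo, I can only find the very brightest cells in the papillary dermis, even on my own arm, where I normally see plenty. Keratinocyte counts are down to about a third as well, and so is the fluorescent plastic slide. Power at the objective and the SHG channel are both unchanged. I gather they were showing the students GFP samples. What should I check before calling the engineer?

Check the emission filter in your fluorescence channel. A GFP bandpass, typically 500 to 550 nm, was probably left in, which would reject most NAD(P)H emission while leaving power and SHG unchanged. Switch off the detectors, then compare the filter and dichroic labels with your usual configuration.

If those are right, reload your settings from a file saved before Tuesday, checking the detection band, detector gain and counting threshold. Confirm the excitation wavelength too, since GFP is usually imaged near 920 nm, although that should also have changed your SHG.

Reimage the plastic slide after each change. If it stays low with everything restored and the cube properly seated, send the engineer your before and after counts and ask about that channel's detector.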